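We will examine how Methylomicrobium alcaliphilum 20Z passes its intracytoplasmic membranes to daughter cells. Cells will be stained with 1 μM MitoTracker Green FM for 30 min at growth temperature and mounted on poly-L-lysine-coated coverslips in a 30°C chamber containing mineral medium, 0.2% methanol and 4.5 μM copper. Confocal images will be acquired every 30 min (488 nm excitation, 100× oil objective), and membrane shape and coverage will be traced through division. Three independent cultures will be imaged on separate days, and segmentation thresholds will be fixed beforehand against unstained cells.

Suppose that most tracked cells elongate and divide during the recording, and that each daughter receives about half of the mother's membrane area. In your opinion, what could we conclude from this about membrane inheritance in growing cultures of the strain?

My first question would be whether the preparation disturbs the cells enough to change how they divide. MitoTracker Green is a lipophilic cation that also reacts with thiols, its DMSO carrier can perturb membranes, and illumination generates reactive oxygen. Polylysine can depolarise bacteria as well as hold them. However, the carrier is very dilute, exposures are half an hour apart, and the polylysine is surface-bound and partly screened by this strain's salty, alkaline medium. Serious injury would show as arrest, filamentation or collapsed membranes, whereas most of your cells elongate and divide. Mild slowing is plausible, but is unlikely to turn unequal inheritance into an even split.

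I would also consider whether dye redistribution or bleaching could manufacture equality. Dye can move between membranes, but it cannot create stacks in a daughter that lacks them, and sisters compared in the same frame have had similar exposure.

You could therefore reasonably conclude that, during growth on methanol with this copper level, existing intracytoplasmic membranes are shared about equally at division, so neither daughter normally starts from scratch. That describes stained area at confocal resolution, and leaves open whether partitioning is active or simply follows from membrane position and division at midcell.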